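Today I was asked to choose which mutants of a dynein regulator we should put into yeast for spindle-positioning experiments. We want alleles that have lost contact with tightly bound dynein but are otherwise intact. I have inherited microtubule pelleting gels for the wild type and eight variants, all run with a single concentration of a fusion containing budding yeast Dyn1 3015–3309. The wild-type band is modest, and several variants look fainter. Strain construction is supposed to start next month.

My shortlist depends on which state of dynein these gels tested. Starting at 3015 gives the weak 89:82 stalk register, whereas starting at 3019 gives 85:82. The weak form can recruit less partner even when just as much is on the microtubule. I could be ranking noise around a suppressed wild-type signal, so I need new binding data before choosing alleles.

First, I need the right dynein. I'll graft residues 3097–3220 onto the seryl-tRNA synthetase (SRS) coiled coil in the established mouse fusion vector, with 23 outgoing-helix residues before the domain and 29 return-helix residues after it. I won't add linkers.

Could our regulator touch the stalk? If so, the graft would miss that contact. I would then need 3019–3309 carrying K3077C and A3250C, with the disulfide formed and all reducing agents left out.

Second, I'll express at 16 °C, purify at pH 8.0, and measure affinity with polymerized tubulin, T, in excess. Fitting fraction bound = Bmax × T/(Kd + T) should put the graft near 1 µM. The inherited fusion ought to be about nine times weaker, but that figure is rough, so I'll run it alongside.

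Third, I'll see whether the regulator pellets with microtubules alone. If it binds through tubulin's tails, I'll remove them with fresh subtilisin (1–2 mg/ml, 37 °C, 60–75 minutes) and verify that this background disappears. Dynein will still attach.

Fourth, I'll titrate fusion against a constant amount of each variant and plot recruited regulator against bound fusion. A kinesin motor domain on SRS will expose any sticking to the scaffold. Since this readout was developed for imaging, I'll check my wild-type pelleting curve by fluorescence microscopy.

Only then will I pick well-behaved variants that recruit poorly at matched occupancy. Before making strains, I'll compare those with wild type on the whole motor domain, both nucleotide-free and in ATP plus vanadate.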